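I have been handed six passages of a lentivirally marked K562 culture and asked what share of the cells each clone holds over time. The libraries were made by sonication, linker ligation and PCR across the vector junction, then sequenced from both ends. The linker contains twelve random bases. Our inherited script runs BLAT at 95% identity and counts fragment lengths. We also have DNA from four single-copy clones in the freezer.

The identity cutoff worries me most. All reads from a clone share one flank, so a local disagreement with the reference can fail nearly all of them together. Even the dominant clone could disappear, inflating everyone else.

I will save the random bases as unique molecular identifiers (UMIs), trim, and align pairs with BWA-MEM without a whole-read cutoff. I will require three exactly matching genomic bases after the vector and at least 60 aligned bases, keeping repeat-overlapping reads only at high mapping quality. Ambiguous hits get their own table, and positions within about seven bases get merged.

Each site's abundance will be its distinct UMIs divided by the sum over all sites. Large clones run out of fragment lengths and come out too small even after statistical correction, so I will list length and read fractions only as comparisons.

The evidence for these failures comes from one cell line, so I need our frozen clones. I will sequence them pure and diluted into polyclonal DNA, including 50% and 75%, inspect each for dropout, and fix the settings with the lowest mean squared error.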